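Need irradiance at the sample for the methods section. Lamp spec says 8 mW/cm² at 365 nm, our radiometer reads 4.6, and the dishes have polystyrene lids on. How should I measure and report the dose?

Report the irradiance measured through a lid at sample height, since the lamp spec applies to the manufacturer's geometry. Warm up the lamp, confirm that the radiometer is calibrated for 365 nm, and average readings across the dish positions. Use a lid from your experiments, as polystyrene's transmission varies with UV aging.

Dose in J/cm² is irradiance in mW/cm² times seconds, divided by 1,000. If your 4.6 was measured this way, that's 16.6 J/cm² per hour.

You could write, "Samples were illuminated at 365 nm from [distance]. Irradiance at sample height, measured through the polystyrene lid with [radiometer], was [mean ± SD] mW/cm², giving an incident dose of [value] J/cm² over [time]." Include the lamp model and liquid depth too.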